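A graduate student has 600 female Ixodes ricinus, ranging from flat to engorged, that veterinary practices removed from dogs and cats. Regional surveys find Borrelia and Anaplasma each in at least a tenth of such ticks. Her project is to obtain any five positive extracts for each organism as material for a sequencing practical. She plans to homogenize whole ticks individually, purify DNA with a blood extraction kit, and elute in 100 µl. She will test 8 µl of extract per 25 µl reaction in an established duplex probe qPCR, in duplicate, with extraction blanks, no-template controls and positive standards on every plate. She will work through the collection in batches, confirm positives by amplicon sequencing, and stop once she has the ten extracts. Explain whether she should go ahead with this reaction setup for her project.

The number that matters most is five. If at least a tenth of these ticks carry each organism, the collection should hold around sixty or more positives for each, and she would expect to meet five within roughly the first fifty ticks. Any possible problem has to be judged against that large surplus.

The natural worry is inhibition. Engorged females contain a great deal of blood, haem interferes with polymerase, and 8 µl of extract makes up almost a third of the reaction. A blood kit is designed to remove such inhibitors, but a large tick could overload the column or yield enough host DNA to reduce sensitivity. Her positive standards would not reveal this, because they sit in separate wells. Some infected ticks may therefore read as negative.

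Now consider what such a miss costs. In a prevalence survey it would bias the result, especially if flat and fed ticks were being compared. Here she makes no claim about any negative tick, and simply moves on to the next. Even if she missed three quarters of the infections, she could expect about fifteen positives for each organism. That is three times what she needs, and it does not rely on any feeding stage being free of inhibitors. How much these extracts inhibit can differ between laboratories, so anyone reporting prevalence should check it with their own chemistry. For her, a missed infection just means testing more ticks. The same is true if an abundant target masks a scarce one in the duplex.

A false positive would matter more, because it could leave the class without the intended template. Her extraction blanks and no-template controls watch for contamination, and sequencing checks the identity of each product. That confirmation also shows that each chosen extract can do the very job for which it is wanted. Nor will she run short of material, since duplicate reactions use 16 µl and leave about 84 µl for confirmation and teaching.

She should go ahead with 8 µl per reaction as planned, and stop when she has five confirmed extracts for each organism.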